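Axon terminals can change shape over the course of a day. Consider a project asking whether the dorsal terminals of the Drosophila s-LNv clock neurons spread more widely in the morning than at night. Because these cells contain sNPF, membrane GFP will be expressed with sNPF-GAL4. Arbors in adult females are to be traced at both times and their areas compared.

An arbor measurement is meaningful only when the parent cells are known. Containing a peptide does not guarantee that a neuron is labeled by the corresponding driver. With one sNPF-GAL4 line, and possibly others, female s-LNvs are almost never visible, even when a strong reporter is enhanced with antibodies. Fibers in the expected region may belong to the driver's many other neurons.

Before collecting time points, cross the stock to 40xUAS-mCD8::GFP and stain roughly five female brains for GFP and PDF. Strong mushroom body labeling verifies the cross and the GFP stain. Identify the small PDF-positive cell bodies first, and then record how many carry GFP.

A count near four per hemisphere justifies proceeding, once it is confirmed with the reporter used for tracing. Occasional labeling means more dissections, calculated from the observed frequency, and yields single-cell arbors that cannot be compared with whole-cluster ones. Where the count is close to nothing, this project should move to PDF-GAL4, which marks s-LNvs reliably, and verify it with the same stain.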